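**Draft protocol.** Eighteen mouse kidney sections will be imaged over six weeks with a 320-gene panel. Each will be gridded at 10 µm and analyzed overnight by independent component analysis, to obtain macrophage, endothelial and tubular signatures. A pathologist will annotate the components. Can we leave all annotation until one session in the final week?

**Comments.** This schedule commits every sample to very fine subdivision before anyone inspects the output. Slicing counts thinly can hide which measurements belong together, leaving an algorithm to treat each separately.

In brain, comparable panels give many one-gene components with cell-sized bins, probably because each bin catches so little, while 40 µm bins still yield multigene signatures of scattered cells. Kidney may behave similarly, although its limit could differ. You risk discovering in week six that there is no macrophage signature to annotate. Add an early session.

1. Grid the first section at 10, 20, 30, 40, 60 and 90 µm.
2. Fit about 100 components per grid, and count each one's genes with absolute loading z-scores of at least 3.
3. Fix the width comfortably above any steep increase in one-gene components.
4. Confirm that macrophages show several coherent markers, then schedule the rest.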